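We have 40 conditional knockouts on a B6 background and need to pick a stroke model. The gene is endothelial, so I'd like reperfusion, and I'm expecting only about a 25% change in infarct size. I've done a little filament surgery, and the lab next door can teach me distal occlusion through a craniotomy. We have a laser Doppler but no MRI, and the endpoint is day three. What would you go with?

I'd use transient distal occlusion, provided a pilot shows you can do it reproducibly. It gives you reperfusion you can see, low mortality by day three and usually tighter infarcts than a beginner's filament surgery.

Variability decides this. For a 25% difference at 80% power and a two-sided alpha of 0.05, you need about 12 mice per group if the standard deviation is 20% of the mean, 24 at 30% and over 40 at 40%. Filament studies often fall in that upper range, before deaths and exclusions. I'm assuming you also have floxed, Cre-negative littermates, given the same tamoxifen if the line is inducible. If 40 includes controls, the margin is tighter.

Check that your neighbours can teach a reversible occlusion, since many labs cauterise. I'd start with a microclip or liftable ligature on the MCA for 60 minutes, with the ipsilateral common carotid temporarily occluded too, because B6 collaterals can otherwise leave very small infarcts. Hold body temperature at 37°C, cool the drilling with saline and match anaesthesia times. Set Doppler criteria beforehand, such as a drop of at least 70% and recovery to at least 70% of baseline.

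Practise on wild types, then run eight to ten through to day three. If infarcts are small or patchy, try 90 minutes. Operate and measure blind, balance the sexes, and use oedema-corrected volumes from serial cresyl violet sections, which leaves adjacent sections for IgG leakage and vessel staining. Compare pial collaterals in a few mice of each genotype, since an endothelial gene could change infarct size through anatomy alone.

If the pilot stays variable, permanent distal coagulation is the easiest reproducible fallback, though it gives up reperfusion. A 45 to 60 minute filament occlusion is better if you need striatal injury, substantial oedema or clear neurological deficits. With a filament, keep the common carotid open and use a 1.5 mm coating to avoid the posterior cerebral infarcts that enlarge lesions in many B6 mice, and temporarily tie the pterygopalatine artery to limit collateral flow. The benefit may not hold in every lab, so check posterior sections in a day-three pilot. I'd only commit the knockouts once your own variability was below about 30%.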